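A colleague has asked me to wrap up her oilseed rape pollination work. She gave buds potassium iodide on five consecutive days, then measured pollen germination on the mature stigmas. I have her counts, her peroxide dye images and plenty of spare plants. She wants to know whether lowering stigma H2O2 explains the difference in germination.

Five consecutive days of iodide is what catches my eye. In Arabidopsis petals, that regimen can leave the superoxide signal higher even as peroxide declines, which her images would miss. Labs disagree, so stigmas need their own test.

I will repeat the dosing and divide mock and treated stigmas between dihydroethidium and CM-H2DCFDA. Allowing for brighter treated samples, I will choose the dihydroethidium gain on those, check mock, and lock it. If background-corrected treated-to-mock ratios show superoxide rising, I cannot credit the germination difference solely to lost peroxide.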